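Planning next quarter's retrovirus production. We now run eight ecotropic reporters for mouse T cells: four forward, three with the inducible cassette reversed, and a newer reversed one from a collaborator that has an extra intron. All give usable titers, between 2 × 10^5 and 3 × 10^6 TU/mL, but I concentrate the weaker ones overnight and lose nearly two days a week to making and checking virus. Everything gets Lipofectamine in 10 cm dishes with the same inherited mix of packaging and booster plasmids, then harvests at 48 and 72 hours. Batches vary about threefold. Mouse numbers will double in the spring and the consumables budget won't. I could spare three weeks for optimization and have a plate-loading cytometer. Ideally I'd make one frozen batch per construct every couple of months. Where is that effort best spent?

Spend it on replacing Lipofectamine with PEI and scaling up frozen batches, since your titers already work.

In week one, use six-well plates to compare 2:1, 3:1 and 4:1 PEI:DNA by mass against Lipofectamine, with one strong and one weak construct. In week two, vary the transfer:packaging ratio and booster dose, including none. Identify that booster first: reversed cassettes can generate double-stranded RNA, so Nodamura B2 is worth testing on the three older ones if nothing similar is included. If your collaborator's intron carries an antisense polyA signal, it already prevents double-stranded RNA and B2 can lower titer, so omit B2 there by default. The size of that loss is uncertain, so compare three paired preps, balancing DNA with empty plasmid.

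In week three, scale to 15 cm dishes using banked, low-passage producers. Pool both harvests, freeze single-use aliquots, titer a thawed one in 96-well format, and confirm on T cells. Size batches for spring demand plus 30%.

RetroNectin spinoculation may let you skip concentration. Keep Lipofectamine for any construct that does badly with PEI.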